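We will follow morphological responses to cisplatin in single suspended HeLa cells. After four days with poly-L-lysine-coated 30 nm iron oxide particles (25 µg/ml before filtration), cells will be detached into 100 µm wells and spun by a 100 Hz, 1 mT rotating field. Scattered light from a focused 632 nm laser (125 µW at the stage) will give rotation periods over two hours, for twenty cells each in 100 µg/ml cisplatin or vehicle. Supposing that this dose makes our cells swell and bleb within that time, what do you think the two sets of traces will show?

A loaded cell turns far more slowly than the 100 Hz field, at a rate set by the balance between magnetic torque and viscous drag. With iron content and field constant, its period scales approximately with effective volume and shape factor. Swelling and blebbing both increase drag.

The laser could conceivably injure cells, since iron oxide absorbs some red light. However, even complete absorption of 125 µW over a 10 µm radius would warm a cell by only about 2°C, because water conducts heat away quickly. Realistic absorption of a few percent gives roughly 0.1°C or less, against the several degrees needed for injury. Photochemical damage is harder to calculate, but unsensitised cells absorb weakly at 632 nm, so overt damage is unlikely. Vehicle cells receive the same illumination and would reveal it.

Cisplatin traces should therefore show lengthening periods, with onset varying between cells and irregularities as blebs form and retract. As a rough guide, a 10% increase in diameter lengthens the period by a third, and blebs add more. Vehicle traces should stay approximately flat, with minor fluctuations. Normalising each cell to its starting period will remove differences in loading and make the separation clearest.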